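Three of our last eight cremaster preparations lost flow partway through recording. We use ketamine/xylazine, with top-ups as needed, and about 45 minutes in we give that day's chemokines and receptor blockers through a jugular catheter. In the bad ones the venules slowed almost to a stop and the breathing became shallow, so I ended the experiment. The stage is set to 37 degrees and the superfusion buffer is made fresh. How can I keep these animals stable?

My best bet is cardiorespiratory depression from anaesthetic top-ups, which tend to fall due just as you give the jugular drugs. Check the three records: decline after a top-up suggests anaesthesia, while collapse within minutes of one particular agent or combination implicates that treatment.

1. Top up with ketamine alone, at about a quarter to a third of the induction dose, guided by pedal reflex. Repeated xylazine depresses heart rate and breathing. Leave ten minutes before test drugs, and never flush residual anaesthetic in with them.

2. Give test drugs separately, each over one to two minutes, in about 50 µl of warm, bubble-free solution. Intravenous chemokines and blockers can themselves cause collapse. If you use AMD3100, give it subcutaneously, as intravenous boluses are much more toxic. If you pair it with intravenous CXCL1, give the AMD3100 20 minutes earlier, as simultaneous dosing can be lethal. That may not hold for every lab or route, so check whether your three failures received both. Apply chemokines locally if your question allows.

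3. Hold rectal temperature at 36.5 to 37.5 degrees, since a heated stage doesn't guarantee a warm mouse.

4. Provide oxygen, a clear airway and warm saline at about 0.2 ml per hour, counting flushes. A pulse oximeter gives early warning.

Run a vehicle-only preparation first, then reintroduce agents singly. If vehicle animals still deteriorate, ask your vet about switching to isoflurane at around 1.5%, adjusted to reflexes. It is easier to titrate, but affects leukocyte adhesion, so you would need new controls.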